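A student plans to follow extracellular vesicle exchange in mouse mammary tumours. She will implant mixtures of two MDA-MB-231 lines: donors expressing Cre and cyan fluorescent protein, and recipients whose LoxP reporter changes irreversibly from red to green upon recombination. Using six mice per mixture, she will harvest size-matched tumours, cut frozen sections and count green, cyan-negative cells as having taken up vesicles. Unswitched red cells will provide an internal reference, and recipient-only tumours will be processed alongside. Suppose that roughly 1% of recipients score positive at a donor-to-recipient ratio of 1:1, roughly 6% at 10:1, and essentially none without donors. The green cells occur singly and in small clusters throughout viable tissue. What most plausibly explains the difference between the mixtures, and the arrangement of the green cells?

A green cell records that active Cre reached either that cell or an ancestor. The absence of switching in recipient-only tumours makes spontaneous recombination far too rare to explain the counts, so the signal depends on donors.

Cell fusion could deliver Cre without vesicles. However, hybrids should generally retain the donor's cyan marker and be excluded. Fusion would explain the result only if it were frequent and commonly followed by loss of cyan, which is less likely than transfer between separate cells. The reporter alone cannot distinguish vesicles from every other short-range route, but vesicle delivery fits the observations.

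Inheritance of the switch also matters, because a recipient that divides two or three times leaves four to eight green cells from one event. The percentages therefore measure labelled lineages rather than individual uptake events. For division to explain the sixfold difference, though, green cells would need roughly two and a half extra doublings relative to red cells specifically in the donor-rich mixture. Nothing suggests such an advantage in size-matched tumours of the same lines.

The most plausible explanation is greater exposure to donor-derived Cre at 10:1, where each recipient has more donor neighbours and a higher chance of receiving a functional dose. Exact proportionality is not expected, since donors per recipient rise tenfold while their share of the tumour rises only from 50% to 91%. Scattered single cells most likely represent independent transfers that are recent or whose descendants have dispersed, while small clusters mainly represent division after switching, with some contribution from neighbours sharing a local source.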